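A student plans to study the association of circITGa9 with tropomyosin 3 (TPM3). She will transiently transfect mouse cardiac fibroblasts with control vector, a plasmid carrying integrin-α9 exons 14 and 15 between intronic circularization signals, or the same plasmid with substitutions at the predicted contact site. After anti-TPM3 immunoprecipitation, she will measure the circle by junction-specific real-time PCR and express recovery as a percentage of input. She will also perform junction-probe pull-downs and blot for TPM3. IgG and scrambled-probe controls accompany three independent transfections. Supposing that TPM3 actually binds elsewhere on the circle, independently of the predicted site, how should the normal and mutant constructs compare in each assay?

Following the RNA from the plasmid onward, it is first transcribed as a linear precursor, and only some of it is back-spliced into circles. The substitutions could alter that fraction or the circle's stability, leaving less mutant circle to recover. A few exonic changes will usually have a modest effect when the splice sites and intronic circularization signals are intact. Expressing immunoprecipitation recovery as a percentage of input also largely corrects for abundance. The pull-down blot has no such built-in correction, but a shortfall large enough to mimic lost binding would be evident in her input PCR.

Next, the circle binds TPM3, and under your supposition both versions retain the real site. Leftover linear RNA could compete for the protein, but it should do so similarly for both constructs, and tropomyosin is abundant in fibroblasts. Complexes left in the insoluble cytoskeleton or lost during washing should likewise reduce both yields equally.

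Finally, the circle must be recognized at its junction, which largely excludes the linear precursor from both readouts. Substitutions under a primer or the capture probe could reduce mutant detection without affecting binding. Nothing you describe places them there, and she can confirm that from the sequences.

She should therefore find that the normal and mutant constructs behave alike in both assays. Anti-TPM3 should recover a similar percentage of input circle for each, well above IgG. The junction probe should bring down similar amounts of TPM3 for comparable circle expression, above both the scrambled probe and the vector control. Vector cells may still give some signal from endogenous circle, and their percentage recovery need not be lower, because their input is also small. The mutant's undiminished recovery would correctly show that the predicted site is not required for the association.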